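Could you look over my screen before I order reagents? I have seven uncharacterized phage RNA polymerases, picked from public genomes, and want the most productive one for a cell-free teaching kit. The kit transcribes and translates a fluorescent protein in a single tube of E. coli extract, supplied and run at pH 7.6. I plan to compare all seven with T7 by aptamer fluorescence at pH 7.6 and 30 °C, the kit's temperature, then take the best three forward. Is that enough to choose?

Yes, go ahead with that screen. A single pH can mislead when you are free to give each enzyme its own buffer, because some phage polymerases make severalfold more RNA near pH 6.5 than under T7 conditions. Your enzyme, however, has to work alongside the ribosomes in an extract at pH 7.6. Its output at that pH is exactly what you need to measure, and an acidic titration would not change your choice.

Give each candidate a consensus promoter drawn from motifs upstream of several genes in its own genome. Run replicates at equal enzyme and template concentrations, matching the kit's magnesium and salts, and include no-enzyme blanks. Subtract the blank, divide by the blank-subtracted T7 signal from the same plate, and rank the ratios.

For the best three, transcribe the complete messenger RNA under the same conditions. Multiply purified RNA mass by the full-length fraction on a denaturing gel to get usable yield. Finally, confirm that your preferred enzyme gives good protein fluorescence in the extract itself.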